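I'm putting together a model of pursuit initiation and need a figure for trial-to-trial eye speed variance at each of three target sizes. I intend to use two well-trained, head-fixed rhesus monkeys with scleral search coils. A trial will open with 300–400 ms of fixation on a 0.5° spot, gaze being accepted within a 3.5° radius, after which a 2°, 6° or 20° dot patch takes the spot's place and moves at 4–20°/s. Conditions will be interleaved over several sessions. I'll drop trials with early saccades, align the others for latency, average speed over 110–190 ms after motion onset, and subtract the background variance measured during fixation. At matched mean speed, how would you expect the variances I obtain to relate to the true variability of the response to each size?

If these variances proved misleading despite clean controls, one hidden cause could be starting gaze. The acceptance window would allow the 2° patch to appear entirely off the fovea, adding response variation that subtracting fixation noise cannot remove. However, this requires gaze to scatter by a degree or more on many trials. Trained monkeys viewing a 0.5° spot normally hold within a few tenths of a degree, however generous the window. The patch would therefore cover the fovea on nearly every trial, as the recorded coil positions can confirm.

Saccade exclusion could also conceal a bias, since weak responses to small, fast targets tend to provoke catch-up saccades. Substantial narrowing would require heavy, speed-dependent rejection. Most such saccades should follow this early analysis window, making a modest effect likelier, although rejection fractions are worth reporting.

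The variances should thus closely approximate the true variability of initiation speed for each size, and differences at matched mean speed can be treated as real. Coil noise is small, the background subtraction is reasonable, and the window largely precedes visual feedback. Because alignment deliberately removes timing jitter, the figures should enter the model as latency-aligned speed variances.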